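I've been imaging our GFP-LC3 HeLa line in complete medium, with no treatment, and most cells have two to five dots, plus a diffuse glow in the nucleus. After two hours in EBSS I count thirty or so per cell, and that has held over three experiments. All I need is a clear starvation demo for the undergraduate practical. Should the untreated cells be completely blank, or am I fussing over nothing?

You're fussing over nothing. Fed HeLa cells carry out some autophagy all the time, so two to five dots is a normal baseline. The nuclear glow is normal too, because GFP-LC3 is small enough to enter the nucleus and a pool of LC3 resides there. A rise to about thirty dots across three experiments is a very good demonstration, and I'd keep the conditions as they are.

For the class, seed cells on coverslips to reach 60 to 70% confluence and give them fresh complete medium a couple of hours beforehand, since crowding and spent medium raise the baseline. Rinse the starvation set two or three times with warm EBSS to remove residual amino acids, then keep it in the CO2 incubator for the two hours so that the pH holds.

Unless the students need to see live cells, I'd prepare the slides a few days ahead. Fix in 4% paraformaldehyde for 15 minutes at room temperature, wash in PBS, mount in antifade with DAPI and store at 4°C in the dark. Skip permeabilisation, which you don't need for GFP. Check a pair on the teaching microscopes, ideally at 60x or with a good 40x objective, and keep spare slides and some of your own images in case of bleaching.

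Have students count 20 or so cells per condition on coded slides, with the same exposure for both, and pool the class results. They should skip rounded cells and very bright ones, where GFP-LC3 can aggregate. If counting is too slow, scoring the percentage of cells with more than ten dots will separate your conditions nicely.

Tell them beforehand to expect a few dots in the controls. It also makes a good discussion question to ask why a fed cell needs autophagy at all.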